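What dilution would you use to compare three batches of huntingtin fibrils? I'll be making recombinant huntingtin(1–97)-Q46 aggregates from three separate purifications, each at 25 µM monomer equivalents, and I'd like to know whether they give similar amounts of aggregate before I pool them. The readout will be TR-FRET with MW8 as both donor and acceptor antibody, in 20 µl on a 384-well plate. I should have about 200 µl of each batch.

Most people would start around 10 nM to stay clear of antigen excess. At that concentration your batches would agree perfectly, because all three would read as buffer. MW8/MW8 TR-FRET detects nothing from these aggregates below roughly 40 nM monomer equivalents, and its range covers about two log units. Plan on several hundred nanomolar to 1 µM in the well.

1. Resuspend each batch evenly and dilute it 25-fold to 1 µM. This will give 500 nM final, which is a sensible first try.
2. From one batch, prepare a twofold series starting at 4 µM and running through nine tubes. After antibody addition, it will cover 2 µM to about 8 nM. The onset of the hook effect is unknown, and this series checks for it.
3. Plate 10 µl of every sample in triplicate. Add wells of buffer, uncleaved fusion protein and cleaved Q16, so that you can see what non-aggregated material contributes.
4. Add 10 µl of mix containing 3.3 ng MW8-terbium and 33 ng MW8-d2 to each well. A working recipe uses 1 ng and 10 ng in 6 µl total, and the amounts must grow with the volume to keep the concentrations the same.
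5. Incubate for one hour at room temperature and read the acceptor-to-donor ratio.
6. Calculate the detection threshold as the blank mean plus three standard deviations. Plot the blank-subtracted series and identify its proportional region.

Swapping to 4C9/4C9 would gain little. Its limit is still near 20 nM, and it also responds to cleaved Q16 and somewhat to uncleaved fusion protein. For scarce samples the answer is washed electrochemiluminescence (MSD), where MW8/MW8 is over a thousandfold more sensitive, but your 200 µl is ample for TR-FRET.

If the curve flattens near 500 nM, or dilution raises the signal, repeat the comparison in the proportional region below the peak. If 500 nM lies high in that region, use those readings and pool the batches that agree.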